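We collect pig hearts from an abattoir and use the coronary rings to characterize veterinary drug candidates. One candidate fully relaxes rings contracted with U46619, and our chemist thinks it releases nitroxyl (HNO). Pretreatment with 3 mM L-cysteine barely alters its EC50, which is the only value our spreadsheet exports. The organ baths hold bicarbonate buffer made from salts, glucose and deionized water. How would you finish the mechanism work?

First establish that your baths can detect HNO scavenging at all. Your recipe includes no chelator. In healthy rat mesenteric arteries, such buffer can leave a genuine HNO donor almost untouched by 3 mM cysteine given minutes earlier, and EDTA brings the inhibition back. Copper may be turning HNO into nitric oxide (NO), which cysteine does not block, but that remains a hypothesis. The evidence concerns a single donor in rat vessels, so pig coronaries may behave differently. The control below checks your preparation.

1. Record the existing result as inconclusive, together with the buffer ingredients.
2. Make all further buffer, including washes, with about 26 µM EDTA. This is the most important change.
3. Assign rings from each heart to four conditions: candidate alone, candidate with cysteine, Angeli's salt alone, and Angeli's salt with cysteine. Give 3 mM cysteine five minutes before each full curve. Angeli's salt releases HNO, so its inhibition tells you whether the conditions are adequate.
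4. Keep that control in every group of animals. Success in diseased vessels would not validate healthy ones.
5. Pretreat additional rings with 100 µM hydroxocobalamin for 15 minutes to look for NO. Check it against DEA/NO, taking a four- to eightfold shift as a rough guide. A negative here cannot validate cysteine, and ODQ cannot distinguish the two mediators.
6. Export maximal relaxation as well as potency, because a lower plateau is inhibition even when EC50 stays put. Subtract pEC50 with scavenger from control pEC50 to obtain ΔpEC50, and use 10^ΔpEC50 for the fold shift. Put confidence intervals on ΔpEC50 and the plateau change.

Should both agents lose potency or maximal effect, your chemist's idea gains support, although direct reaction between cysteine and the candidate remains possible. An effect confined to Angeli's salt weighs against extracellular HNO. No effect on either means the assay needs fixing before you assign a mechanism.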